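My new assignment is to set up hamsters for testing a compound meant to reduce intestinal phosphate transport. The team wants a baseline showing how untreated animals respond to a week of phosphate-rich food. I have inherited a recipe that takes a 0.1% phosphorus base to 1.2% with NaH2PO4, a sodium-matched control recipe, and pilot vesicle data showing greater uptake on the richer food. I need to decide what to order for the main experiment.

Looking at the ingredients, I see that all the extra phosphorus comes as an acidic salt. Matching sodium leaves that acidity unopposed, so I cannot yet call the pilot increase phosphate adaptation. We could end up testing our compound against a quirk of the recipe.

I recall that similar increases in rats have not held up with pH-matched food. That rests on sparse evidence, other laboratories vary, and I cannot assume it applies to hamsters. I need my own comparison.

I will order the base, the inherited diet, and a version containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, aiming for pH 7.2. I will slurry each identically and have the blend and base adjusted until they read alike. The blend is heavy in potassium, so both cations need balancing throughout. Urine pH and blood bicarbonate will show whether the animals' acid loads still differ.

With intake recorded and timing shared, I will accept phosphate as the explanation only if both rich diets raise uptake.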